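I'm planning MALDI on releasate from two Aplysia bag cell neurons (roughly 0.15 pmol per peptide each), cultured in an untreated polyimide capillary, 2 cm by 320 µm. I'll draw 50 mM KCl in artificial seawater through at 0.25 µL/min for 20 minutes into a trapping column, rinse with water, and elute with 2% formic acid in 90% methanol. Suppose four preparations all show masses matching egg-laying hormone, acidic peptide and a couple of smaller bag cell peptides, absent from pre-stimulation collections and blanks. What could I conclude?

Untreated polyimide can adsorb peptides, and roughly 0.2 cm² of wall could retain an appreciable share of such a small release. However, adsorption removes signal and cannot create the expected masses. The 5 µL collection flushes the 1.6 µL capillary about three times, and enough peptide evidently arrives. Losses therefore limit only claims about amounts or missing peptides.

Cell rupture would matter more, because it could mimic secretion. Adding 50 mM KCl depolarizes the neurons while raising seawater osmolarity by only about 10%, and the flow is gentle. Water or acidic methanol would rupture them, but these steps are meant for the trapping column, disconnected from the cells. Identically handled, negative pre-stimulation collections argue against handling-induced leakage.

Formic acid in methanol can esterify or formylate peptides, adding 14 or 28 Da, but this should be minor with prompt spotting and would not generate this matching set.

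The supported conclusion is that potassium stimulation releases egg-laying hormone, acidic peptide and smaller products of the same precursor, reproducibly detectable from just two neurons. The identities are mass assignments, strengthened by their joint appearance in these cells. Peak heights do not give release ratios, and undetected peptides may still have been released.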